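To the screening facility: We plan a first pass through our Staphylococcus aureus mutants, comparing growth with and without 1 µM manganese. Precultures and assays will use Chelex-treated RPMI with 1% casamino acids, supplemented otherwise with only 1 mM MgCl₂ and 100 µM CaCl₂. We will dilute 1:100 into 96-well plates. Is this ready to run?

Reply: Leaving out one ingredient can achieve little if the medium offers a replacement. An inhibitor of a lipid-making enzyme, for instance, can look weak in cultured cells, possibly because serum provides the lipid anyway.

For that to happen, a replacement has to be available. In manganese screens the known risk is an iron supplement, since 1 µM can restore a sensitive mutant's growth and erase the hit. Your medium is stripped, and neither preculture nor assay gets any iron back.

So yes, send the plates as planned. We will read them before the plateau and list, as candidates, the mutants that trail wild type without manganese and catch up with it.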